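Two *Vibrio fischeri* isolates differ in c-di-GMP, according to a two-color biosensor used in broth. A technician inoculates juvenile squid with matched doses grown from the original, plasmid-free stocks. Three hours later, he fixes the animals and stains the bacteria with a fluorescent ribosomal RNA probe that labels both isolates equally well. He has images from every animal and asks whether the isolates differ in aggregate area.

**1. The inocula were plasmid-free. Why does that matter?**

The bacteria aggregated without any sensor and became fluorescent only after fixation.

**2. When would separate animals with a plain constitutive label be needed?**

They would be needed if the bacteria carried the sensor into the host, where it can disrupt the strain inducing it most and invalidate both size and signal. That cannot happen here.

**3. How should he proceed?**

He should outline the stained aggregates with one consistent rule and compare area per animal between isolates, including zeros.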